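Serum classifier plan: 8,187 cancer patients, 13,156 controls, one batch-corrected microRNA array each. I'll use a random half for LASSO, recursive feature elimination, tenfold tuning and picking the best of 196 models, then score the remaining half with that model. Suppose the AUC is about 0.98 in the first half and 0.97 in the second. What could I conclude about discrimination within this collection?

Choosing among 196 models after feature selection invites optimism, but all of that happens in your first half. It can inflate the 0.98, whereas the second half is scored once by a model already fixed. With about 4,100 cancers and 6,600 controls held out, a rough 95% interval on 0.97 is plus or minus 0.004. The drop of 0.01 is consistent with mild selection optimism.

Batch correction is the one step that might cross the split. If it was fitted on all arrays without cancer labels, each test sample contributes very little to the shared adjustments, and any leakage should be far too small to create this AUC. Correction that used cancer status could matter more, particularly with unbalanced batches, so confirm how it was run. Nothing you describe suggests that it did.

Cases and controls might also differ in collection site, storage or age. A random split preserves such differences in both halves, and they can be substantial for serum microRNA. They would affect why the groups separate and whether the model works elsewhere, but the separation among these samples would still be real.

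You could conclude that the selected model discriminates cancer from control samples very well within this collection, with an AUC of about 0.97 and little overfitting. A randomly chosen case will outscore a randomly chosen control about 97% of the time. Report the held-out figure with its interval. Claims about cancer-specific biology or screening performance would need independently collected samples.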